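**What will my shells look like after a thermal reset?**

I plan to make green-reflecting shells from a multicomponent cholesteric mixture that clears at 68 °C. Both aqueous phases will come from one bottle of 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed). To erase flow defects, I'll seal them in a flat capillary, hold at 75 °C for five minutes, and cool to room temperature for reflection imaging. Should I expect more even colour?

**Best answer**

Osmotic swelling is the usual fear with shells, but you have the same solution on both sides and a seal against evaporation.

I'd look harder at the fact that your liquid will lose its order and regain it while a stabilizer sits on its surface. A coating's behaviour depends on the liquid beneath it. Groups that mix into a disordered liquid may be pushed out when order returns, leaving bare patches. That explanation is untested, but it would make the return trip the dangerous one.

Here the candidates are the acetate groups left on your PVA, and order returns as you cool through 68 °C. Whatever the mechanism, such shells in 5 wt% of an 80–89% hydrolyzed grade can survive heating and then burst within seconds of turning cholesteric again. Expect to lose them before you take your images.

Grades hydrolyzed to 98% or more keep shells intact, and also remove most or all of the anchoring change near clearing. Even so, survivors come back with an irregular fan texture that reorganizes very slowly, so the reset won't give you even colour.

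Choose the grade by the heating you really need. If something else obliges you to clear the shells, use 5 wt% of at least 98% hydrolyzed PVA inside and outside, dissolved at 90–95 °C. If you only want uniform green, keep your present bottle, drop the 75 °C step, and both produce and anneal the shells in the cholesteric phase.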